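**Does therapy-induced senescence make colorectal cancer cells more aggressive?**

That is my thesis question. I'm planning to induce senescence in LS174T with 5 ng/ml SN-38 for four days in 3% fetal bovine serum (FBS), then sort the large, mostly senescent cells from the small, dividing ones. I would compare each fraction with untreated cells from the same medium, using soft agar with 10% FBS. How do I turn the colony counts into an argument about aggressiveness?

**Best answer:** Add untreated cells precultured in 10% FBS, and settle your baseline before arguing anything about aggressiveness. "More aggressive" implies that the cells exceed what the line ordinarily does, and ordinary LS174T already grows in agar. After around five days in 3% FBS it grows poorly, even in agar containing 10%. The support for that serum effect is no more than anecdote, so verify it in your hands. Against a depressed baseline, simply retaining an old ability would look like progression.

1. Prepare SN-38 cultures in 3% FBS, untreated cultures in 3%, and untreated cultures in 10%. The 3% control remains the proper reference for what the drug does in that medium.
2. Harvest everything identically. Pass the controls through the sorter too, so that handling is comparable.
3. Seed 5,000 viable cells per well in a 96-well plate for each population, with 10% FBS in both agar layers.
4. Confirm that the 10% control reliably produces colonies within 10 to 20 days, and score all populations together.
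5. Compare the controls. If they are close, your serum-matched design is adequate for this schedule.
6. If the 3% control lags, keep both and add SN-38 treatment in 10% FBS. Sort that culture the same way, checking that its large cells are also mostly senescent.

Don't use colonies on plastic to explain weak growth in agar. The large SN-38 survivors do worse than the small ones on plastic but better in agar. That ranking also can't tell you whether either fraction exceeds the parental line.

Agar measures only anchorage-independent growth, so behavior in a tumor will need its own evidence. If your low-serum control lags, count agar toward the aggressiveness argument only when the large cells treated in 10% FBS outgrow untreated cells from 10% FBS.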